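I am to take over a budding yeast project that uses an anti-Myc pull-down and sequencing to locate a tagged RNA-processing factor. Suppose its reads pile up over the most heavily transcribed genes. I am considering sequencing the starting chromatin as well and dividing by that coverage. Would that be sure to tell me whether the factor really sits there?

I should run untagged cells with the same antibody, alongside matched input of similar depth. No, division alone will not settle this. Without input I could mistake over-represented chromatin for binding, but input misses bias added during immunoprecipitation, and even mock ChIP can exceed it at highly transcribed yeast genes.

I'll plot deduplicated ChIP and input separately at these genes and controls, check for input dips, and compare ChIP reads per input read. I'll claim occupancy only if the enrichment vanishes in untagged cells or an independent assay confirms it.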